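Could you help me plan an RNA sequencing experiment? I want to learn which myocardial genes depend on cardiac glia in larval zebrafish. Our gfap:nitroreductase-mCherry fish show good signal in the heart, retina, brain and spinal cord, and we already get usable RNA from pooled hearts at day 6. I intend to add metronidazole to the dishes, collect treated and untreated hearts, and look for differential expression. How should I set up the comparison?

Change the delivery first, because a bath also kills central glia, whose loss could alter cardiac transcription. Inject metronidazole or matched vehicle into the caudal vein during days 3 to 5, using the lowest effective pilot dose. The heart meets the bolus before it disperses, so whole-body dilution can understate its exposure, while nervous tissue may receive too little for ablation. Evidence for sparing is limited. Before sequencing, calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in heart and retina, and inspect the brain. Sequence replicate pools once depletion appears confined to the heart.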